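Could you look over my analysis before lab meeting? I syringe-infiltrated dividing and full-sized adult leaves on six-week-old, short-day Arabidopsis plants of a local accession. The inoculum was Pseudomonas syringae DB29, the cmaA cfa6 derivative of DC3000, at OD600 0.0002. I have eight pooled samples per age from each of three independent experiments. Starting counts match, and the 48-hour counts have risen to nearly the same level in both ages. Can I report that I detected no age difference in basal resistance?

Yes, go ahead with the ordinary comparison. Equal counts need a second look when they come from wild-type DC3000, which can conceal a resistance difference, probably because its coronatine dampens salicylic acid defenses inside the leaf. The mutations in DB29 block coronatine synthesis, so that explanation cannot apply to your plates.

1. Convert each count to log₁₀ CFU/cm².
2. Fit leaf age as the factor of interest, with experiment as a block.
3. Report the young mean minus the mature mean, along with its 95% confidence interval.
4. Show the day-zero counts so that your audience can see equal delivery and subsequent growth.

The width of the interval determines how much you can claim. A narrow interval around zero excludes a large effect, whereas one reaching 0.5 still allows about threefold more bacteria in young leaves.

Say that you detected no age difference in post-entry resistance to DB29 in this accession. Leaf-age findings vary among laboratories, so check that your three experiments agree and keep the claim to your growing conditions.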